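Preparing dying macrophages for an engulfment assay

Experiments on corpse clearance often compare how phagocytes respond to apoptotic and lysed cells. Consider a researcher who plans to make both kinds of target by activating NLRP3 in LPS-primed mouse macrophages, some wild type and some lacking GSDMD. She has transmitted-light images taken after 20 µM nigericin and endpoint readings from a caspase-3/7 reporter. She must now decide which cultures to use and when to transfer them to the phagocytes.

The transfer time depends on knowing when cells are apoptotic but still sealed, and neither measurement reveals this. The reporter also responds during pyroptosis. Nigericin, probably acting osmotically, can give GSDMD-deficient cells a necrotic outline despite active apoptotic caspases, so useful cultures may be rejected. This effect is not found consistently, and should be checked locally against ATP.

To find the window, prime with 100 ng/mL LPS for three hours, with reporter and 0.1 µg/mL propidium iodide present for the last two. Acquire a baseline, stimulate with 5 mM ATP, and image from that moment every few minutes, continuing beyond two hours. An NLRP3-inhibited ATP control identifies blebbing unrelated to the inflammasome.

Each cell's lag is its propidium iodide onset minus its reporter onset. Shrinkage and fragmentation with a lag clearly exceeding wild-type values mark apoptosis, whereas swelling with coincident signals marks primary lysis. Other combinations remain ambiguous. Transfer apoptotic targets while they still exclude propidium iodide, allowing roughly an hour from reporter onset, and verify that they bind annexin V.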